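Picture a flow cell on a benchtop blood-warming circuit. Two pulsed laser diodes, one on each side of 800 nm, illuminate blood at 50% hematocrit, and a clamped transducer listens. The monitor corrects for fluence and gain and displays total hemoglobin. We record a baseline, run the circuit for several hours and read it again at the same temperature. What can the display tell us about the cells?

You might predict an unchanged display, since hemoglobin cannot leave the circuit. But in concentrated blood, this reading follows the cells that remain whole, slipping about one percent for every percent destroyed. So divide the final reading by the baseline and subtract the result from one. That estimates the fraction lysed. Without the baseline, damaged blood just looks like blood with fewer cells. The evidence is modest and does not extend to patients, so calibrate this flow cell with known blends of the same blood and its lysate, up to 30% lysis.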